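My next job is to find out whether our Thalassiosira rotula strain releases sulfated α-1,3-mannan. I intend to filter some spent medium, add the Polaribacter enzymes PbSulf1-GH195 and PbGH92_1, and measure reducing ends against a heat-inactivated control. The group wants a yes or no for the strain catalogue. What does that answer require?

The enzymes would be going into raw medium. Anecdotally, they can fail in Conticribra weissflogii medium despite digesting pure mannan, and T. rotula may or may not behave likewise. Dilution and inhibitory glycans are both possible causes, so I'll concentrate and purify by anion exchange, then desalt. I'll borrow the C. weissflogii window, washing through 1.2 M NaCl and collecting 1.35–2.5 M, and check it with pure mannan. I'll enter "not detected" only if a mannan spike gains equal signal in sample and buffer and my detection limit is low enough. Otherwise, a blank goes down as inconclusive.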